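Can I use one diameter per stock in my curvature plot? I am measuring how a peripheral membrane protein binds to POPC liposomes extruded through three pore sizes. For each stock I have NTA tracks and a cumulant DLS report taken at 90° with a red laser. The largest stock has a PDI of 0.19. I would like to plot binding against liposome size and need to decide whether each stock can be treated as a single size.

Probably not for the largest stock, but check its width against the number-weighted NTA distribution.

Obtain that distribution with an iterative maximum-likelihood fit to the tracks. Track-by-track sizing usually broadens it, while imposing a lognormal usually narrows it. With pᵢ as the fraction of particles at diameter dᵢ, work out m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². These go directly against the cumulant diameter and PDI.

Above all, resist converting to intensity with the thin-shell form factor to make the comparison seem fairer. The means generally agree no better, and the converted RV is typically only about three-fifths of the PDI. Your 0.19 stock could land near the customary 0.1 cutoff, persuading you to assign one curvature to a broad mixture.

If unconverted RV and PDI both stay below 0.1 over replicates, one diameter is a reasonable summary. Otherwise, show the spread, m√RV, and check how far the stocks overlap before claiming a curvature preference. Agreement between the instruments is only an empirical check, so state both results and their weightings.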